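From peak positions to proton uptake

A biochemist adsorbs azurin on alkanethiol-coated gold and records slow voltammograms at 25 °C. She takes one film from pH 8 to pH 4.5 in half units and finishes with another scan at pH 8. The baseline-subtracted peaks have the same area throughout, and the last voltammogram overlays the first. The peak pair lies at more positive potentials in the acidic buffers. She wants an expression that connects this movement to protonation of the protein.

Begin with what produces the peak. An electrode of area A, carrying Γ moles of electroactive protein per unit area, passes a charge Q = nFAΓ, where n is the number of electrons and F is the Faraday constant. The area under a peak of current against potential is Q times the scan rate. At a fixed scan rate, it therefore counts working molecules.

Acid can reduce that count permanently, even when the dissolved protein stays folded, apparently because the adsorbed protein changes structure. Any remnant then gives no trustworthy midpoint. The test follows from the charge equation: return to the starting buffer and calculate R = Q(final)/Q(initial). If R falls below that of a film given the same swaps at constant pH, the excursion has caused lasting loss, and harsher conditions each need a fresh film.

Here the closing scan overlays the opening one and the area never drops. R is 1, so this protein on this coating tolerates the range used. The usual derivation applies to all her points.

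First, take each midpoint as E = (Epa + Epc)/2, the mean of the anodic and cathodic peak potentials.

Second, suppose that one group binds a proton, with dissociation constant Kox in the oxidized protein and Kred in the reduced protein. The total population of each redox state equals its unprotonated population multiplied by (1 + [H⁺]/K), using that state's constant.

Third, substitute these populations into the one-electron Nernst equation and set the two totals equal:

E = Ealk + (59.2 mV) log₁₀[(1 + [H⁺]/Kred)/(1 + [H⁺]/Kox)].

Ealk is the limiting potential at high pH. The midpoint rises in acid when the reduced protein binds protons more tightly.

Finally, fit Ealk and both constants by least squares and inspect the residuals. Report the pKa values as apparent, since more than one group may contribute.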